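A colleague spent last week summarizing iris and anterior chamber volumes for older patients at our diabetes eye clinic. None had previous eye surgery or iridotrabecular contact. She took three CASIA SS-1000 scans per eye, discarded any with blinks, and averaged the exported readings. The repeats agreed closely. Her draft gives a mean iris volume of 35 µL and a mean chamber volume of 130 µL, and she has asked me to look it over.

The chamber figure is probably adequate, but the iris figure is likely too small. Automatic segmentation routinely clips the root, which pigment obscures, and the pupil margin, which blends into the lens. It makes the same omissions on each repeat, so averaging preserves the error.

She should reopen every radial slice and extend the root to its junction with the ciliary body, expecting most slices to need this. Next she should restore the pupil margin and posterior pigment epithelium, bring the angle recess to its real apex, and repair the front lens boundary. After a second reader's check, she can calculate V ≈ (π/N) Σ(A × r). Here N counts the full-width slices, and the sum covers all 2N halves, each with area A and centroid distance r from the axis. A shrinking iris, or a chamber shift beyond a few percent, calls for another look.

Meanwhile, if her software is comparable to the usual SS-1000 package, she can quote roughly 38-38.5 µL and 129 µL, clearly labeled as estimates.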